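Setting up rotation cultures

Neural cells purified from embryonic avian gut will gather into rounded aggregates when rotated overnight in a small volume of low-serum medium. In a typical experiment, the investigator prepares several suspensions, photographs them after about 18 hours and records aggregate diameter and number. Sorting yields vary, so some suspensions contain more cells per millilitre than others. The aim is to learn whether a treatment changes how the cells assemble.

Equalise starting density before comparing treatments. Aggregates limit their own growth by developing a poorly adhesive coat of crest cells, but this does not fix their final size. For quail cells, expect similar diameters between about 0.17 and 0.5 million cells/ml and progressively smaller ones towards 1.0 million. A crowded suspension can therefore mimic a treatment that weakens adhesion.

Count the cells after they recover from sorting and adjust to about 0.3 million/ml, where modest counting errors matter little. Match culture time, rotation speed and neuronal content as well.

When density is itself the variable, allow for aggregate number to rise faster than cell input. For equal volumes and packing,

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³),

where N is number, C is density, f is the fraction incorporated and d is diameter. Select magnification for the densest culture, and take enough fields to capture 50 aggregates in the sparsest.

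Support for this pattern is limited, particularly for number. Locate the threshold with your own dilution series, repeated on separate preparations.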